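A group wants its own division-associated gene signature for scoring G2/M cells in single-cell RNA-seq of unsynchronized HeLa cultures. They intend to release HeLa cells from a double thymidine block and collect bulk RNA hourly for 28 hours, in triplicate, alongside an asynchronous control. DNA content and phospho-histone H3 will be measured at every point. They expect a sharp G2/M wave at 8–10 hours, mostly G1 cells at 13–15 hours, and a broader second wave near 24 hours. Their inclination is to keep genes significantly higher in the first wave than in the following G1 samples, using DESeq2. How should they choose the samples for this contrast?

A contrast between 8–10 and 13–15 hours registers transcripts that decline between two times after thymidine removal. The group wants that decline to mean that cells have left G2/M. DNA content and phospho-histone H3 will establish that the cells did change phase, and triplicates will support the statistics, so mistimed samples and noise are manageable. What remains assumed is that phase caused the decline.

The cells are also recovering from prolonged replication arrest, with its DNA damage signaling and unbalanced growth, and from a medium change. A transcript induced by that treatment and fading steadily would be higher at nine hours than at fourteen. DESeq2 would correctly call it significant, and all three replicates would agree. In unsynchronized single cells, such genes could make stressed cells score as dividing. The asynchronous control cannot settle this, because both a lingering stress transcript and a true mitotic transcript would exceed it during the first wave.

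The second wave separates these explanations at no extra cost. A division-associated transcript should rise again near 24 hours, whereas a recovery transcript should keep falling or level off. That wave will be weaker as synchrony decays, so demanding an equal fold change would discard good genes. Using it alone would also mislead, by admitting transcripts that simply climb as the culture grows denser. Pooling the waves would let a large first peak carry a gene that never returns.

They should therefore use both G2/M waves and the intervening G1 samples, choosing each window from the measured DNA content and phospho-histone H3. They should run two separate contrasts, each wave against that G1 trough, and keep genes significantly higher in both, accepting a smaller effect in the second. Some weakly cycling genes will be lost, which is a reasonable price for a signature meant to work in cells that were never blocked.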